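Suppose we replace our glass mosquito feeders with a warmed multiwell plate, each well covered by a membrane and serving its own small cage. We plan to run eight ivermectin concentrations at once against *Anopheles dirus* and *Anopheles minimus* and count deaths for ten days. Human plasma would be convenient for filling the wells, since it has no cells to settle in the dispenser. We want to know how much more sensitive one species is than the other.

Fill those wells with fresh whole blood, even though you will have to keep it mixed. In ordinary membrane feeders, near the concentration that kills half the mosquitoes, ivermectin in human plasma kills fewer *An. dirus* than it does in blood, and more *An. minimus*. Now think about your ratio. The more tolerant species looks tougher still, the more sensitive one looks frailer, and the two errors compound. Your plate may not give errors of the same size, but a new container is no reason to expect them to vanish.

Would the controls warn you? No, because without the drug, mosquitoes feed and survive about equally well on either meal.

So here is the procedure. For the first 48 hours after emergence, give adults 5% multivitamin syrup with 5% sucrose, and then change to 10% sucrose alone. Sucrose throughout is also reasonable if your controls survive well. Leaving the syrup on until the pre-feed fast raises the *An. dirus* LC50 by roughly 70% without detectably moving that of *An. minimus*, which would stretch your ratio further.

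On feeding day, dilute the DMSO stock in human AB-positive plasma in amber glass, and add one part to 99 parts fresh blood. Don't reach for thawed blood, because most *An. dirus* and nearly all *An. minimus* refuse it. Include drug-free wells, and follow the fed females for ten days.

If you ever need another meal for the plate, calibrate it first. Divide one cohort between that meal and fresh blood at the same final concentration near the LC50, with drug-free controls, and score ten-day mortality in three replicates. Do that separately for each species, since a borrowed correction could push your answer the wrong way. For the comparison we are planning, every well gets fresh blood.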